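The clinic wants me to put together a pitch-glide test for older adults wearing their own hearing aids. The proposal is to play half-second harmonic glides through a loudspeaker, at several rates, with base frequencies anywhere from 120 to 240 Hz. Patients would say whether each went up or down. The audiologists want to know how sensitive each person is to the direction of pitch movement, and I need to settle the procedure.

A quick percent-correct score could report poor direction hearing in someone who is partly answering "high or low". With shallow 300-ms sweeps, normally hearing and implanted listeners do exactly that, random base or not. Implant users also often say "up" to steep falls. My patients, duration and base range are different, so I have two things to test for.

I'll match the frequency spans of rises and falls and pilot roughly 140 trials per patient. My first graph will show "up" responses against base frequency, using several hundred shallow trials gathered across patients. My second will show accuracy by rate, with a line for each direction.

If the first is flat and steep falls hold up in the second, the spoken labels stay. Otherwise I'll use odd-one-out, playing a reference and two glides over one shared range, one reversed, and asking which differs. I would then repeat the checks to see that the bias really disappears with hearing aids. The clinic needs sensitivity rather than naming, so I'm free to switch. I'll book the pilot before fixing the test.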